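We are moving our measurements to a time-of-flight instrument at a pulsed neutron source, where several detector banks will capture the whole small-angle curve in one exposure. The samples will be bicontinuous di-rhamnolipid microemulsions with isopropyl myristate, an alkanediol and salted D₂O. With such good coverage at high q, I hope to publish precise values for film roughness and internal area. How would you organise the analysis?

Wider coverage will not make those values safe to take literally. In this system, even excellent Porod fits give unusually low roughness t and an area S/V that is high for the domain size. Fit the peak separately with the Teubner–Strey model for the period d and correlation length ξ. Check your Porod S/V against the rough estimate 14φ(1−φ)/d, with φ the oil share of the oil-plus-water volume. An excess beyond fit and background errors reveals the discrepancy without settling which value is correct. Publish t and S/V as apparent, drop them wherever a shoulder fills the high-q range, and let d and ξ carry the paper.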